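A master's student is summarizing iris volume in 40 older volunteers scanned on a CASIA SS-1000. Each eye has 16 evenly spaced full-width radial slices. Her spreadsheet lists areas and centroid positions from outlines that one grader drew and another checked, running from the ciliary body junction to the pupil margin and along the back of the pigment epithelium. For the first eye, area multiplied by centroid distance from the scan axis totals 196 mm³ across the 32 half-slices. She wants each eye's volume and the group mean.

**Question 1. When do iris volumes from this instrument need raising, and do hers?**

They need raising when they come from uncorrected automatic outlines. Pigment dims the root, and the pupil margin is hard to separate from the lens, so software tends to stop short at both ends. The resulting shortfall is commonly around 3-3.5 µL, even with good images.

Her areas, however, come from outlines drawn by a person and checked by another. They already reach the ciliary body junction, the pupil margin and the back of the pigment epithelium. No automatic boundary entered her data, so she can use the areas as they stand.

**Question 2. How does she calculate the first eye's volume?**

Each half-slice represents a wedge spanning π/N radians, where N is the number of full-width slices. The wedge's volume is approximately that angle multiplied by the outlined area A and by the centroid's distance r from the scan axis. Adding all 2N wedges gives V ≈ (π/N) Σ(A × r).

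Here N is 16, and the sum over the 32 halves is 196 mm³. The volume is therefore (π/16) × 196, or about 38.5 mm³, which equals 38.5 µL. She should take care to divide by 16, since dividing by 32 would halve the answer.

**Question 3. What should she report for the group?**

She repeats the calculation for every eye. If a volunteer contributed both eyes, she averages them so that each person counts once. She then reports the mean and standard deviation across the 40 volunteers, together with the instrument, slice count and tracing landmarks. She can note that locating the root involves some judgment even for skilled graders. That uncertainty gives her no reason to add an offset, which would count the same tissue twice. The first eye enters the analysis at 38.5 µL.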